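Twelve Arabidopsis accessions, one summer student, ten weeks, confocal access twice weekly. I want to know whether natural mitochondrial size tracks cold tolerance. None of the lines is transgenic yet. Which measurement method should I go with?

Screen live seedling roots with MitoTracker Orange CMTMRos, measuring confocal images in Fiji, but report the results as stained sizes. MitoTracker Red can make Arabidopsis mitochondria look longer, and Orange may too. Natural size needs unstained fluorescent protein reporter lines, which take over ten weeks to make, so transform your extreme accessions afterwards to confirm any trend.

- Order a Col-0 mitochondrial GFP line now. Compare stained and mock-stained seedlings in the GFP channel, reducing dose and time until any bias is well below the differences you care about. Bias could still vary between accessions.
- Spend two weeks fixing the protocol, six collecting data and two analysing.
- Stain seedlings aged 5 to 7 days, starting at 200 nM in half-strength MS for 15 to 30 minutes, then rinse. Roots stain easily without chlorophyll interference.
- Image epidermal cells in the same root zone with a 60x or 63x objective, ideally water immersion, at about 80 to 100 nm per pixel. Scan quickly, as mitochondria move.
- Aim for 10 to 12 seedlings per accession over three sowings, randomising accessions across sessions and including Col-0 each time.
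- Measure area and length blind with one macro, treating each seedling as a replicate. Widths are near the resolution limit, and brighter objects look larger, so check staining is comparable.

Use published freezing tolerance values where they cover your accessions, or run electrolyte leakage assays on days without the confocal. Add a week at 4 °C as a second treatment only if the pilot goes smoothly.

If leaves are essential, infiltrate the dye and image the epidermis, matching light history and accepting patchier staining. With twelve accessions, only a strong correlation (roughly 0.6 or more) will reach significance, so choose lines spanning the tolerance range.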